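It is tempting to call the least stunted plants in a fungal infection the most resistant. In Arabidopsis with Verticillium, they can be the most heavily colonised. The link is probably time to maturity, as slow families tend to lose more height while admitting less fungus.

More generally, an appearance that varies with some other trait will single out groups rich in that trait, whether or not they have the quality being sought.

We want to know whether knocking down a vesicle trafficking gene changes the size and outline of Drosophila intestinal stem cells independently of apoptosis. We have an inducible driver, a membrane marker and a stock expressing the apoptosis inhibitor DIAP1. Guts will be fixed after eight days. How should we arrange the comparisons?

Here the appearance is a convoluted outline, and the accompanying trait, corresponding to maturity time, is area. Large cells are more convoluted in all genotypes, and DIAP1 alone can produce more large cells, although nobody knows why. Its own effect could be mistaken for a knockdown phenotype that survives protection. Subtracting its average effect may fail, because knockdown can tighten the relation between size and shape.

1. Raise age-matched controls, DIAP1 alone, knockdown alone and the combination. Confirm that DIAP1 reduces stem cell loss.
2. Examine areas first, accepting enlargement as persistent only if it exceeds that with DIAP1 alone.
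3. Plot form factor (4π × area/perimeter²) against area, and choose a range where the genotypes have similar sizes.
4. Within it, run Mann–Whitney tests on gut medians, comparing the combination with DIAP1 alone for persistence and with knockdown alone for rescue.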